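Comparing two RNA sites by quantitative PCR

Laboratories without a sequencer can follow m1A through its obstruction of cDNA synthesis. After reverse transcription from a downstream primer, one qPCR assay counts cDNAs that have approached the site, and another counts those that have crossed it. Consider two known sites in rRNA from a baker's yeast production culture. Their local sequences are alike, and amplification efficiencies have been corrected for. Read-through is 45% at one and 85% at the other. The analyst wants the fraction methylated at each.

Loss of read-through sets a minimum on methylation. A cDNA made by bypassing m1A is counted along with those from unmodified RNA, and bypass can differ substantially between sites that look alike. Correcting PCR efficiency leaves this earlier loss of information untouched.

First calculate the blocked fraction, b = 1 − R/R₀, where R is sample read-through and R₀ is read-through in the relevant methyltransferase knockout. If R₀ is one and cDNA recovery is unbiased, the example yields ranges of 55–100% and 15–100%. These ranges permit either ordering of the sites.

Next, isolate a fragment containing each site alone from the assayed RNA. Digest it and determine m1A/A by LC-MS against an isotope-labelled internal standard. Multiplying by the fragment's number of adenosines gives occupancy, with an uncertainty near 10%. Only these values should be compared between sites. Short synthetic standards may block the enzyme much more effectively than native RNA does, even when their sequence matches.

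The ratio of b to occupancy reveals each site's response and allows semi-quantitative monitoring of that site under unchanged conditions. Recalibrate after changing the enzyme. The evidence for site differences is limited, and RNA folding remains an untested explanation.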